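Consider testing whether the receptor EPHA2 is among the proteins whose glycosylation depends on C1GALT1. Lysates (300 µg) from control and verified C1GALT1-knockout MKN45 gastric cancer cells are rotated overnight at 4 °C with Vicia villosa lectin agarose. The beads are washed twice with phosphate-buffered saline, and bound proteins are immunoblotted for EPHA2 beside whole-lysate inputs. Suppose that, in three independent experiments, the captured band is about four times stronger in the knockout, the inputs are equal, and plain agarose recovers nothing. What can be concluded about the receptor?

Let's start with the sugar. C1GALT1 adds galactose to GalNAc on serine or threonine. When we remove the enzyme, more of that GalNAc remains exposed as the Tn antigen, which Vicia villosa lectin binds. A protein that normally carries core 1 O-glycans should therefore be captured better from the knockout. Equal inputs exclude a simple rise in receptor abundance, and the blank agarose argues against sticking to the matrix.

Could we be catching EPHA2 through its N-glycans? The lectin needs terminal GalNAc, which is uncommon on those chains, and C1GALT1 doesn't build them. We would need a large, indirect increase in an unusual structure to explain a fourfold change, whereas exposed Tn follows directly from the knockout. Any constant N-glycan binding would actually shrink our ratio.

Could EPHA2 be riding on another Tn-bearing protein? Two saline washes might preserve a complex, but that partner would have to stay attached through lysis and overnight incubation and account for most of the captured receptor. EPHA2 has its own extracellular domain that passes through the Golgi, so direct binding is the likelier explanation. Repeating the capture from denatured, diluted lysate would settle this if we needed proof.

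We can reasonably conclude that EPHA2's O-glycosylation depends on C1GALT1, with more truncated, Tn-bearing chains in the knockout. The fourfold figure describes lectin recovery, so it doesn't tell us how many sites are modified or whether receptor function changes.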